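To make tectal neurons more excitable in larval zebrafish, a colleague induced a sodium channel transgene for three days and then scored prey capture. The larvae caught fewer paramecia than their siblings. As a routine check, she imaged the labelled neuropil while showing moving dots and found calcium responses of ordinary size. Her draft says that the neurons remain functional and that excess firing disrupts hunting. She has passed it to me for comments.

Patch the cell bodies on day three and count fast spikes at each injected current, comparing with identically induced siblings lacking the channel. Use one-second steps from about −60 mV, increasing until controls fire reliably. Your claim requires more spikes at matched current. The neuropil signal cannot establish it, because calcium in neurites can recover over days while firing stays almost absent. That evidence comes from one fly cell class, so your fish need their own test. Failing electrodes, average ΔF/F across all labelled somata, including unresponsive ones.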